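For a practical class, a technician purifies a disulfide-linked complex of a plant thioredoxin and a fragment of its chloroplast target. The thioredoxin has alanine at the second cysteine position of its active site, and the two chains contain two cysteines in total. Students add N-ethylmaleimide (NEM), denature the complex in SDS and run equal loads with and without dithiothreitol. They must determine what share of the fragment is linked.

**1. When do such gels understate linkage?**

They can read severalfold low when an active site's resolving cysteine, apparently shielded from NEM by the fold, breaks the intermolecular disulfide upon denaturation.

**2. Is this complex at risk?**

No, alanine already replaces that residue, and the only two cysteines present form the bond itself. Ordinary blocking is sufficient.

**3. What should the students calculate?**

They should divide the fragment's monomer intensity without dithiothreitol by its intensity with dithiothreitol, subtract the result from one and report that directly as the linked share.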